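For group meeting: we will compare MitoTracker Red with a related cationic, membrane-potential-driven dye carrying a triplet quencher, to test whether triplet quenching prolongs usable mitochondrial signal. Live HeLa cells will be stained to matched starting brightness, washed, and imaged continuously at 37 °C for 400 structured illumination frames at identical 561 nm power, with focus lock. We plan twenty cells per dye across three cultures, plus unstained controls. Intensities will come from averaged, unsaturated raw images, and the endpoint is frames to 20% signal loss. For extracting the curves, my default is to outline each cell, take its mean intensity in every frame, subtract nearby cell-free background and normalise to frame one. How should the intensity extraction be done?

I want the curve to report usable mitochondrial signal. Averaged, unsaturated raw frames avoid reconstruction artefacts, focus lock handles axial drift, and unstained cells show the autofluorescence. Matched brightness and identical power give a reasonable practical starting comparison.

What does a whole-cell mean measure, though? With a steady outline, it tracks total fluorescence in the cell. It falls when dye bleaches or leaves the cell, but barely changes when dye moves within it.

These dyes can move. They accumulate because of membrane potential, and 400 continuous frames could cause enough photodamage to depolarise mitochondria. Released dye would enter the cytosol, still inside my outline. If mitochondria occupy a fifth of the area and half their dye spreads evenly across the cell, their signal above the surroundings halves while the cell mean stays roughly constant. Washing doesn't prevent this, and cell-free background doesn't correct it. Dye may eventually leave the cell, but I can't assume that keeps pace with imaging.

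Would the error cancel between dyes? I have no reason to expect so. Triplet quenching should alter photodamage, and the chloromethyl forms of MitoTracker Red can attach to thiols and stay put, while the other dye may not. A dye that leaks could therefore look impressively stable after its mitochondrial image has faded. I don't know that this will happen, but it could reverse the ranking, so I need a mitochondrial measurement.

A mask fixed at frame one would mistake movement for loss. A fixed intensity threshold would discard dimming mitochondria and flatter the survivors. The mask needs to follow the structures and adapt to their brightness.

I'll segment mitochondria in every averaged raw frame with the same adaptive rule for both dyes, subtract nearby mitochondria-free cytoplasm from their mean intensity, and normalise to frame one. Each cell's endpoint will be a 20% fall in that curve, compared between dyes within each culture. As a precaution, I'll check mask overlays up to that point, so that vanishing mitochondria aren't silently dropped.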